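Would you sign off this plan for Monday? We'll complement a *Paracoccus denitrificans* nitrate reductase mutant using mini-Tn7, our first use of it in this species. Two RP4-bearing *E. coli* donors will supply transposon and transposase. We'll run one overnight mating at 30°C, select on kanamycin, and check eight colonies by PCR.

Not quite yet. You are giving an imported method a single chance in a new host. Even with every known requirement supplied, recovery can vary drastically among species, so those eight colonies may never appear, and you might wrongly blame the complementing gene. I can't say that *Paracoccus* will behave this way, but its relative *Rhodobacter sphaeroides* can yield nothing from the same mating.

In that organism, a seemingly unnecessary helper strain brings integrants back, though no one knows how. Run several matings with and without a counterselectable pEVS104 strain, starting at 400 µL per 1 mL of recipient, both at OD600 3. Plate everything and compare resistant colonies per viable recipient, which should reveal whether you need it. If both are poor, try expressing tnsABCD in advance from a curable pBBR1 plasmid, a substantial help in *R. sphaeroides* that you would need to test in *Paracoccus*.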